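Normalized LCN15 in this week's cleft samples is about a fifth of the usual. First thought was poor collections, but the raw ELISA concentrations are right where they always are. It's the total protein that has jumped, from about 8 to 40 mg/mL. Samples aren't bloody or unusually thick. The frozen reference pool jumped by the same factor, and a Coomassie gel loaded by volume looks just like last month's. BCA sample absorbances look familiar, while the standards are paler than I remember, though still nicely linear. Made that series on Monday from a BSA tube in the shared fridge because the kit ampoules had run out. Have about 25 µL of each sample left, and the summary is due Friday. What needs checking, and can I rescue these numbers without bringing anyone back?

Your BSA standard is almost certainly about five times more dilute than you assumed, and yes, the numbers should be recoverable. Weak standards still give a straight line, but inflate every unknown. The reference pool jumping while the gel, ELISA and sample absorbances stayed put says the samples are fine.

I'd check in this order:

- Compare Monday's blank-subtracted slope with an old run. Expect about a fifth of the usual value.
- Check the tube's label, your dilution steps and the concentrations in the plate template. Using 0.4 mg/mL stock as though it were the kit's 2 mg/mL would explain it exactly.
- Read the tube at 280 nm against its buffer. With a 1 cm path, 2 mg/mL BSA gives about 1.33 and 0.4 mg/mL about 0.27. If the stock is right, suspect the dilution series.
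- Borrow or order a certified standard today, and run it beside the suspect tube, Monday's series if you kept it, and the reference pool. The pool should return to its usual value.

You can then assign the true concentrations to Monday's standards and refit the original plate without using any sample. The catch is that your samples may lie above the corrected top standard, where BCA curves flatten, so I'd remeasure them for the final figures. Dilute 3 µL into 57 µL of buffer, giving about 0.4 mg/mL, and run duplicate 25 µL wells. That leaves about 22 µL of each. Confirm the new curve with the pool before thawing anything precious. The ELISA doesn't need repeating.

If no trustworthy standard arrives by Friday, multiply each protein value by the pool's historical value divided by this week's, recalculate the LCN15 ratios, and label them provisional, with the raw concentrations alongside.

Warn anyone else using that tube, and check whether Monday's curve set any other loadings or dilutions. An acceptance range for the pool, say within 15% of its mean, will catch this next time.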